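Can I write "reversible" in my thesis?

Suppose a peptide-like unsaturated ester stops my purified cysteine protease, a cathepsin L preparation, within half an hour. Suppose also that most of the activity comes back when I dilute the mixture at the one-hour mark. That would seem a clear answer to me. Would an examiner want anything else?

Yes, ask the same question after 12 hours. Some esters that behave just as you describe allow almost no recovery by then, however early inhibition levelled off. At each time, divide the final steady rate by that of enzyme kept equally long in vehicle.

If recovery holds up, write "reversible over 12 hours". If it collapses, as it also does with a reversible aldehyde, try prolonged dialysis with mass spectrometry. Should activity return, write "slowly reversible". Should the enzyme stay inactive with its adduct intact, write "irreversible". Otherwise, leave it unclassified.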